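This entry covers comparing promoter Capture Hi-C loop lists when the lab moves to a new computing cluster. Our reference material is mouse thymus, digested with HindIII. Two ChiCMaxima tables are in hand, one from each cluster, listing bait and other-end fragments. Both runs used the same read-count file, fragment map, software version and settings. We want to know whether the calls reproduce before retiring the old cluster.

Compare these tables by exact fragment pair. Exact matching understates reproducibility when independent libraries are called separately, because each samples different ligation products and a peak can shift by several fragments. Here, both runs read the same counts. No new sampling occurred, so the calls should be identical.

1. Confirm that the input checksums match on both clusters. A damaged or incomplete transfer could otherwise look like a difference in computation.

2. Check that both jobs finished and processed every bait. An interrupted job can leave a table that looks normal but lacks part of the genome.

3. Extract the bait and other-end identifiers, sort them, and check for duplicates. Row order has no biological meaning, while duplicate keys can inflate a join.

4. Perform a full outer join on the two identifiers, allowing no distance tolerance. Accepting nearby fragments could conceal an indexing error, which this check ought to catch.

5. Divide the number of shared pairs by the number of distinct pairs in either table, and record that denominator. Expect complete agreement. The low exact overlap typical of ChiCMaxima replicates does not excuse a mismatch here.

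6. Trace any discrepancy through the affected bait's raw counts, smoothed values and background threshold. The first stage that differs shows where to look. Check dependency versions and the handling of nearly tied values.

7. Approve the move once the lists match or every difference has been explained and resolved. Archive both tables and the software details so that someone else can repeat the comparison.

Passing establishes that the computation repeats, but says nothing about whether another thymus would yield the same loops. That requires biological replicates and a tolerance chosen from nearest-call distances, often 20 kb. Labs report mixed results on replicate agreement, so measure it on your own libraries when that question arises.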